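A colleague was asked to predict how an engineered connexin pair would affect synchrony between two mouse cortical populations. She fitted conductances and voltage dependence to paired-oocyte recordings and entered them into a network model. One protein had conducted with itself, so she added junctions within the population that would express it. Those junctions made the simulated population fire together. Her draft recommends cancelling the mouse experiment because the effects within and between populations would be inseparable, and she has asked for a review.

The recommendation depends on junctions that may not form in a mouse. Oocytes are useful for gating and rectification, but a connexin can self-couple in them without doing so detectably in mammalian cells. How often this happens is unknown, as the evidence comes from one variant. The within-population conductance therefore needs measuring before it is either retained or set to zero.

Obtain dual patch recordings from mammalian cells lacking Cx43 and Cx45, with membrane expression confirmed. Begin with around ten pairs for each protein alone, the two together and untransfected cells. Calculate conductance as junctional current divided by the voltage difference, and estimate each condition's excess over background with a confidence interval.

Rerun the model across that interval, treating the ratio of self to partner conductance as a rough guide for neurons. If partner coupling is clear, self-coupling is at background and even its upper bound is harmless, proceed with same-variant animal controls. If the bound is too loose, record more pairs. If unwanted coupling persists, recommend redesign.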